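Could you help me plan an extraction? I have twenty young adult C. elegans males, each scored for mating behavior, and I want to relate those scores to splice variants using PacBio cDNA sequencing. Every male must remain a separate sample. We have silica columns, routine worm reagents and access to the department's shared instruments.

The customary warm proteinase K and detergent lysis can fragment RNA, even with shearing and a column afterward, and yield will not warn you. Leave it out entirely.

Instead, drop each washed male into 350 µL RLT containing 1% beta-mercaptoethanol, bead-mill immediately, and purify on silica. Expect similar recovery with much better integrity.

That integrity advantage is established only for pools, so settle your milling conditions on groups of about 30 spare males, targeting an RNA Quality Number of at least 8. Then inspect each scored male's cDNA lengths.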